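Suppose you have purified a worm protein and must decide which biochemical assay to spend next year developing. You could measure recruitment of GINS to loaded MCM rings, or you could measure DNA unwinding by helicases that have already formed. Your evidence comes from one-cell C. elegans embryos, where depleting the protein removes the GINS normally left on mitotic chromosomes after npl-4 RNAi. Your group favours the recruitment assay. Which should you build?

You cannot choose yet, because losing a helicase activator can erase that mitotic signal too. Deplete your protein alone, and film tagged GINS and histone in the female pronucleus from the end of meiosis II, alongside untreated, cdc-45 RNAi and mcm-10 deletion embryos. Either defect keeps those chromosomes condensed for longer, so ask what is on them. If GINS is missing despite normal licensing and nuclear GINS, build the recruitment assay. If GINS stays there with CDC-45, activation is the likely problem, and your year is better spent on unwinding.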